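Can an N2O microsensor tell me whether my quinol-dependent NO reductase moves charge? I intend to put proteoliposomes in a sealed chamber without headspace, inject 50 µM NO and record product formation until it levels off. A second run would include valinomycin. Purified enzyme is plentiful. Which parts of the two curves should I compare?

Compare the parts with equal, low remaining NO. Each N2O takes two NO, so if other losses are negligible, remaining NO equals starting NO minus twice the N2O formed. Plot rate against that value, find the uncoupled peak, and divide the uncoupled rate by the coupled rate at that concentration.

The initial rise can mislead whichever gas you detect. One reductase of this type runs best at 5–10 µM NO and is inhibited beyond roughly 20 µM, which in liposomes is evident only once they are uncoupled. Your plot will show whether yours does likewise.

Before those runs, measure the enzyme in detergent with and without each ionophore at its intended dose, and with solvent alone. Sparse evidence has valinomycin slowing that same reductase in detergent, whereas CCCP has no effect. They stimulate it about equally in liposomes, so inhibition there is unproven.

A reproducible ratio above 1 supports charge movement once you have excluded a donor-made gradient, and a ratio near 1 means little unless the vesicles hold a gradient. Go with CCCP if it leaves your detergent rate unchanged.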